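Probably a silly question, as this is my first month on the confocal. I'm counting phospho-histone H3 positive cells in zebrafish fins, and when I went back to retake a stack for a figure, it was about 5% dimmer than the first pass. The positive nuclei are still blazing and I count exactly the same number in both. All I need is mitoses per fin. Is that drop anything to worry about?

No, that is nothing to worry about. A drop of about 5% on a second pass is ordinary mild photobleaching, since the laser exposes the whole thickness of the fin for every slice of a stack. Your readout is the number of positive nuclei, and getting the same count twice shows that it is unaffected. Keep your counts and use whichever stack looks better for the figure.

Carry on with the same settings and the same rule for calling a nucleus positive in every fin. For the figure, a maximum projection with a linear brightness adjustment is fine, applied equally to any panels being compared. Do the counting in the stack itself, because a projection can merge nuclei that lie above one another.

If you expect to image a fin several times, find and focus it at low laser power and stop the live scan when you aren't looking, as that is where much avoidable bleaching happens.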